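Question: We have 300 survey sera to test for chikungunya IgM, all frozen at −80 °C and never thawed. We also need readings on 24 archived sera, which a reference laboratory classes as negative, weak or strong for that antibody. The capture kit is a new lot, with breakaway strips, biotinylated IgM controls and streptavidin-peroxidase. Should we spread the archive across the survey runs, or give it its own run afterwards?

Best answer: People often worry about IgM deteriorating in storage, but your unthawed sera at −80 °C should be fine.

What separates the layouts is whether each run contains something of known status that travels the samples' entire route. Without that, a break along the route looks exactly like having nothing to find.

The kit controls don't qualify. Their own biotin recruits the enzyme, so they pass even with useless antigen or detection antibody. A run containing only survey sera could then miss every infection and pull your prevalence down. A successful archive run on another day wouldn't show that the earlier runs worked.

Spread the archive out, because negatives are acceptable only when independently confirmed chikungunya IgM serum reads positive alongside them. Start by trying the lot on 8 to 10 archived sera covering all three classes. Then put a negative and a weak but consistent positive in every survey run, reusing the same weak serum if volume allows so that you can chart it. Don't rely on the strong ones, which can stay positive as sensitivity falls. If the weak serum is missed, reject that run and retest its samples, even with the kit controls in range.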